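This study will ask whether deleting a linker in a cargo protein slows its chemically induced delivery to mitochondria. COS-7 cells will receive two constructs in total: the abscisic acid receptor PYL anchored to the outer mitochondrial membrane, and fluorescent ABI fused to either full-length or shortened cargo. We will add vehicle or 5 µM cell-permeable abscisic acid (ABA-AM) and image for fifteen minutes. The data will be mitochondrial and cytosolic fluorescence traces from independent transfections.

Recruitment will be attributed to PYL. Micromolar ABA-AM complicates that attribution when cells also express the engineered relative PYR^Mandi, which it weakly activates. Our cells carry only PYL and the ABI fusion, so that leak cannot occur and gives no reason to reduce the dose.

For each cell, we will subtract background, calculate the mitochondrial-to-cytosolic ratio and find the time to half of its maximal rise. Vehicle wells will reveal any drift. We will retain 5 µM ABA-AM and compare half-times between cargo variants, treating each transfection as one replicate.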